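Screening marmoset sperm for fluorescence is meant to find males that will pass on a transgene. Yet a carrier's brother can apparently have glowing sperm with no detectable transgene. Immune cells acquired from his sibling may supply the protein, though that is unproven.

Botanists use fluorescence to map gene activity in roots, but one red reporter can seep into adjoining cells and enlarge the map. In both cases, the glow reaches beyond the thing it supposedly identifies.

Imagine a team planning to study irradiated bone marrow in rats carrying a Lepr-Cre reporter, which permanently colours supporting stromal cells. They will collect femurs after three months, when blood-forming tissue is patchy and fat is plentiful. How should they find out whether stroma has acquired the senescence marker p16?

Here again colour stands in for identity, with ample time for the two to part company. The counterparts of those glowing bystanders are fat cells descended from stroma. They inherit the colour, so a less mobile reporter would not help, and any p16 they contain could be blamed on stroma.

In repeatedly injured mouse marrow, fat cells hold most of this lineage's senescence-marker signal. Irradiated rats may differ, so the team should check. They should stain p16 together with perilipin, which outlines fat droplets, and LepR protein, which identifies current stroma, then locate each nucleus in three dimensions. With both types counted separately, evidence for stromal senescence requires a larger p16-positive percentage in perilipin-negative, LepR-positive cells than in unirradiated rats.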